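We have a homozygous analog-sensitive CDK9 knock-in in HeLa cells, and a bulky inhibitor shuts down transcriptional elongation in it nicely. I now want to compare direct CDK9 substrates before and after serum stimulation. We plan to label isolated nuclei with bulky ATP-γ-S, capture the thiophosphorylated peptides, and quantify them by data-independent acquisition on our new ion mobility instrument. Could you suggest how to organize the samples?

First, express additional tagged CDK9-AS in your knock-in. A line that responds well to inhibitor can still label too weakly for mapping, and a better instrument cannot detect sites that were never labeled. You could lose most of your targets in both conditions.

1. Confirm increased CDK9 by immunoblot. Immunoprecipitate the tag and check for cyclin T1, since the added kinase needs its partner.
2. Prepare at least two replicates per condition, each with about 1 mg of nuclear protein. Include wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
3. Before using instrument time, alkylate labeled aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester, including the original knock-in. Extra kinase should clearly strengthen the specific bands.
4. Within each condition, retain sites found in all replicates and neither control. Look for known targets such as SPT5.
5. Because excess kinase can label unnatural targets, check candidates by inhibitor phosphoproteomics at endogenous expression.

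Evidence for the benefit is narrow, so let your pilot decide. If the original line labels strongly and recovers known targets, use it.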